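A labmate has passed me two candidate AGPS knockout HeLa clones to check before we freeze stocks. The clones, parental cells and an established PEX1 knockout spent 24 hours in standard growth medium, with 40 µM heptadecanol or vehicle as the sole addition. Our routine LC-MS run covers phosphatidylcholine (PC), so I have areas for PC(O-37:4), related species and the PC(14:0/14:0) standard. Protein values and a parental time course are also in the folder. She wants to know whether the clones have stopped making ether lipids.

Is PC enough for this question? It becomes misleading when cells are supplemented with palmitate. That treatment markedly lowers ether PC labeling in wild type, and it leaves ether PC unchanged in beta-oxidation mutants even as their ether phosphatidylethanolamine (PE) recovers. In that setting, I would judge rescue from PE(O-39:7).

These cultures received only heptadecanol or vehicle. Without added fatty acid, either class marker detects a synthesis defect, so I can use the routine PC data as they stand.

1. I will use the parental time course to confirm that PC(O-37:4) is abundant and builds up during labeling. If it is weak, I can choose among PC(O-37:5), PC(O-39:6) and PC(O-39:7).
2. I will leave out odd-chain diacyl lipids. Cells make them without peroxisomes, so they could appear even in a complete knockout.
3. I will work out abundance as (marker area / PC(14:0/14:0) area) × standard amount / mg protein. The units are arbitrary because instrument response differs between species.
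4. For each line, I will subtract vehicle abundance from heptadecanol abundance to get net synthesis.
5. I will check that parental cells show clear incorporation and that the PEX1 knockout shows almost none.
6. I will compare each candidate with those two controls. A clone lacking AGPS activity should sit near the PEX1 knockout, while substantial incorporation would suggest remaining activity or a mixed population.

Supplying heptadecanol bypasses FAR1, so the measurement says nothing about the cells' own fatty alcohol supply. That does not affect this job, because AGPS is still needed to incorporate the alcohol we provide.

If the controls behave and a clone shows almost no incorporation, I will report it as deficient in ether lipid synthesis and tell her to freeze it.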